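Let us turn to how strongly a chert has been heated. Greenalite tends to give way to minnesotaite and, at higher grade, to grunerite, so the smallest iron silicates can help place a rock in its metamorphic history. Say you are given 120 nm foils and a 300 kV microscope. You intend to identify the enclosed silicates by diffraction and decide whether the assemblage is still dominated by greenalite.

Your first pattern may contain quartz reflections and doubly diffracted beams. Assign those to the silicate and you could get both mineral and grade wrong. So keep illuminating until the quartz spots go, then record. There is a chert in which greenalite reportedly goes on diffracting after this treatment. For minnesotaite and grunerite, you must find out yourselves.

Collect your quartz data first, because you cannot get that crystal back. Then sacrifice one grain of each kind, starting with quartz spots and known mineral spacings visible. Hold tilt and flux steady, take timed patterns, and try again a little brighter if quartz stays. You want a quartz halo with the silicate's own reflections intact. For greenalite, that means both the 7.2 Å layers and the superlattice near 23 Å. Support its identity with X-ray spectra from grains crossing a foil about 70 nm thick.

What if quartz remains, spacings change or appear, or retilting cannot rescue fading reflections? Switch that mineral to low-dose nanobeam patterns from foil-spanning grains. For those that pass, assign the grade from the later patterns.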